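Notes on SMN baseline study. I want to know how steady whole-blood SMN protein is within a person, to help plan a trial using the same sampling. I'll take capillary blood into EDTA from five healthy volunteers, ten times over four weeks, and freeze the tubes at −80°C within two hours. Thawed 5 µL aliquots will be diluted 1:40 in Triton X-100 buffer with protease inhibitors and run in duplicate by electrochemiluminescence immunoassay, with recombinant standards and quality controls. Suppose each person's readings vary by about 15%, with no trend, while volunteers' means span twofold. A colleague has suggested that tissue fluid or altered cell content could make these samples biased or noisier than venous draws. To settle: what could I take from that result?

Whole-blood SMN resides mainly in cells, including platelets, leukocytes and red cells, so the reading depends on how many of each reach the tube. At the puncture, tissue fluid can dilute them, and platelets can stick to the wound or clump. With free-flowing collection, dilution is probably a few percent to roughly ten percent, although platelet losses can be larger.

Any variation in those effects is already inside the observed 15%, so it cannot be an additional hidden source of noise. A consistent offset from venous blood would also apply to the trial, which uses the same sampling, and would cancel in proportional changes from baseline. For sampling to explain the twofold spread, one volunteer's samples would have to lose about half their SMN relative to another's across ten collections, which is unlikely. Real differences in blood counts may contribute, but they are part of whole-blood SMN.

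After collection, freezing and Triton release the protein, and no cell fraction is discarded. Degradation during two hours in largely intact cells should be modest. Mixing and pipetting 5 µL add some error, while the 1:40 dilution reduces matrix interference. Variation from these steps is likewise included in the result, provided the trial handles samples and assay runs similarly.

The result therefore supports SMN being reasonably steady within healthy people over four weeks, with about 15% total variation by this method and biological variation no larger than that. The twofold spread favours using each participant as their own baseline. Treating 15% as a coefficient of variation, the difference between two single readings has a standard deviation of about 21%, so an individual change must exceed roughly 40% to stand out. Averaging three independent visits on each side reduces that to about 25%. These are reasonable provisional planning figures, and a venous comparison is needed only if results must be translated into venous values.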